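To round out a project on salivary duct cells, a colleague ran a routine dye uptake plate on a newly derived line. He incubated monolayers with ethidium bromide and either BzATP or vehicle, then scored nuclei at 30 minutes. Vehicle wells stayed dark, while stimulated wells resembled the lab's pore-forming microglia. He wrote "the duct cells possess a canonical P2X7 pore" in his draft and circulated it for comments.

**Review:** The plate shows that BzATP makes these cells permeable to ethidium. The draft claims more, because the canonical pore carries cations up to about 900 Da and nothing large was offered. A more restricted pathway could stain just as many nuclei by 30 minutes, even if entry began much later.

He should repeat the experiment with a matching set of wells containing the larger dye TO-PRO-3, for both duct cells and microglia, and add a BzATP plus selective antagonist condition. Frames should be collected every few seconds throughout, at 37°C and stable pH. For each dye, he should report how many attached cells cross a threshold three standard deviations above the vehicle mean, and when they first cross it. Cells lifting off can stain anyway and should be left out.

The sentence can stay if both dyes show antagonist-sensitive entry. Should TO-PRO-3 label only the microglia, he can claim ethidium permeability but no detectable large pore in these conditions, and should check whether more prolonged or intense stimulation lets it in. Should it label neither culture, the assay needs attention.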